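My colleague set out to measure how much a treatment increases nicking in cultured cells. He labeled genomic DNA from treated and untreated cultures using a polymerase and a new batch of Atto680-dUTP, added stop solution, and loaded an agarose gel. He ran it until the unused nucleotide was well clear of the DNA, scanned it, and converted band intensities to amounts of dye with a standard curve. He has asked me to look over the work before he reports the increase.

The work is missing a cleanup between labeling and loading. Some Atto680-dUTP batches contain fluorescent impurities that run at the genomic position, however distant the free nucleotide is. His standard curve would count them as incorporated dye, raising both values and pulling their ratio toward one. For now, his dye amounts are upper bounds.

I recommend relabeling and passing all stopped reactions through P30 gel-filtration spin columns, which retain small molecules as the DNA elutes.

We cannot predict how much this batch contributes. He should therefore prepare one control lacking DNA and another lacking polymerase, each with the usual amount of dye, and run them both purified and unpurified. Appreciable genomic-position fluorescence after purification calls for another pass. He can drop the columns for this batch only if the unpurified controls are negligible against his faintest sample.

Finally, he should subtract the no-polymerase intensity and divide by the product of the in-gel calibration slope and the band's DNA mass, measured after cleanup. He should report relative labeling, since each nick may take up several dyes.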